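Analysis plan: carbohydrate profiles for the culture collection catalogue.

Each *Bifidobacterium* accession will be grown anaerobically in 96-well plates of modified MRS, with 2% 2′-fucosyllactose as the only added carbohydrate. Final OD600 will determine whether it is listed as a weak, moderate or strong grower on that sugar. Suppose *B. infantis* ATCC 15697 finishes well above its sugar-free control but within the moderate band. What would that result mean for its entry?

It would establish growth, but would not justify the moderate grade. Under such conditions this strain's final OD is greatest at 0.4–0.8% sugar, and lowering the dose from 2% to 0.6% is expected to nearly double it.

Accordingly, any accession falling in the weak or moderate band will be regrown at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2% (w/v). Each will receive the whole series, since its optimum may differ from that of ATCC 15697. Medium strength will be held constant, and wells will be resuspended at 72 hours for OD and pH readings.

A decline will be reported without an assigned mechanism. Its cause in ATCC 15697 is unknown, and is probably not simple acid or end-product accumulation. Where the low-OD, high-sugar wells are no more acidic than the peak wells, acidification alone will be considered unlikely. Where they are more acidic, the run will be repeated with additional buffer.

Final grades will be assigned near each accession's peak, with the concentration printed beside every OD.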